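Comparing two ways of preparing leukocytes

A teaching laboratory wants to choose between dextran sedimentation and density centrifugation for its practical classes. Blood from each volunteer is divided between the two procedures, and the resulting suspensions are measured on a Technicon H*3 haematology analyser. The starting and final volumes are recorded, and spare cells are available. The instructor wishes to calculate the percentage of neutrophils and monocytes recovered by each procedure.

A recovery calculation assumes that a cell is given the same name before and after processing. On the H*3, which classifies leukocytes by size and peroxidase staining, that assumption fails. Both procedures cause neutrophils to shed myeloperoxidase, and some then stain weakly enough to be called monocytes. Comparing printouts understates neutrophil recovery and inflates monocyte recovery. For illustration, if a sample contains ten neutrophils per monocyte, mislabelling one neutrophil in ten doubles the apparent monocytes.

Begin with a count and differential on the fresh blood, before adding separation reagents. Multiply each cell type's concentration by the blood volume to obtain its input. Carry out both isolations gently, on a fixed schedule and with minimal centrifugation.

Next, read each suspension's leukocyte concentration from the basophil, or baso, channel, which examines nuclei and is unaffected by the enzyme loss. Ignore the accompanying automated differential, whether flagged or not. Establish composition by lineage-marker flow cytometry or a stained cytospin. Flow is preferable here, since a 400-cell slide count places a 6% population only within about 2.3 percentage points either way. For each cell type, calculate:

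Recovery (%) = 100 × baso concentration × suspension volume × independently measured fraction ÷ input cells.

State the source of each fraction. If class aliquots are needed, their volume is the desired cell number divided by the baso concentration. Starting-blood percentages cannot stand in for the final ones, because unequal recovery is the very thing being investigated.

Finally, inspect the cytograms. Degranulation moves neutrophils leftward on the peroxidase axis while leaving the nuclear pattern in place. Polymorphonuclear cells in the baso channel should roughly equal independently counted neutrophils and eosinophils together, although its mononuclear cluster combines lymphocytes and monocytes.

The evidence for this effect is narrow and establishes no error rate, so these checks are worth making on the local instrument.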